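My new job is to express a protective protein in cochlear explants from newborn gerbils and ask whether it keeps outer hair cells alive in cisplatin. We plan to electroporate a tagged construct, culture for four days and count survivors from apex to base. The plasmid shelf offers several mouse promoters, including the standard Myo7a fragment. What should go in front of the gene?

Counting all survivors as treated assumes that my construct can work in every kind of cell I count. When a method skips a subgroup, those cells behave as though nothing had been done, and their behaviour gets misread. I remember this from developing mouse cortex, where small tracer injections miss the earliest-born neurons. Assign every unlabelled cell to the other projection class, and the apparent birth order can reverse.

My skipped subgroup could be set by the promoter, however good the electroporation. Outer hair cells that never made the protein would die as usual, and I'd underrate its protection.

The standard Myo7a fragment has just such a gap in mice. It copies the canonical isoform alone, giving strong expression in inner hair cells, little in apical outer hair cells and practically none in basal ones. Those probably make their MYO7A from a different start site. I can't assume gerbils are the same, but I'll pass over it and pilot CAG, accepting expression in supporting cells too. In drug-free explants at day four, I'll record the tagged fraction of inner and outer hair cells in each turn, and measure tag intensity relative to MYO6 staining at fixed settings.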